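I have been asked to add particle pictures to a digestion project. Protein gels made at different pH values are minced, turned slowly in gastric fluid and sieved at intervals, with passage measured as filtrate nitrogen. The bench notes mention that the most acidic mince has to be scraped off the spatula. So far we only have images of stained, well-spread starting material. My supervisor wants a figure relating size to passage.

The scraping tells me this mince is sticky. Like pH 3 whey gel, it could form clumps that outlast gentle turning and sit on a mesh that equally fine pH 5 mince clears. Our images would understate that size. I will tip a separate digest into a dish and photograph it immediately, unstained and undiluted. With watershed splitting off, I will plot the share of area in oversize objects against passage. Dispersed pictures come afterward, for comparison. The approach is unvalidated, so I will first gauge accidental overlap with a nonsticky gel.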